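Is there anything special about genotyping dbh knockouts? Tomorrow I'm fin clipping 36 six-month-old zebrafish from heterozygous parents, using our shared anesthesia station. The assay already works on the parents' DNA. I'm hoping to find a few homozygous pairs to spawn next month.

Yes. Mix your own buffered tricaine at 0.08 mg/ml, using 3 ml of 4 mg/ml stock plus 147 ml of system water, and use it from fish one. Adult knockouts survive that but often die after the usual 0.16 mg/ml, even while their siblings wake up fine.

Allow extra time, clip only unresponsive fish that are breathing regularly, and resist adding stock. The evidence is one lab's experience, so monitor recovery through the next morning and genotype any fatalities.

Spawn heterozygotes where possible, as knockouts sometimes die during or shortly after mating.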